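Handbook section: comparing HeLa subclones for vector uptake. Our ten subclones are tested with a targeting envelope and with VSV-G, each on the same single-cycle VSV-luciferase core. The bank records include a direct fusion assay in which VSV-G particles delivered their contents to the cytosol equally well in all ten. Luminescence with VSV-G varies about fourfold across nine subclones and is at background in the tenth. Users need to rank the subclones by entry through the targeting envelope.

Divide the targeting signal by the VSV-G signal as usual, and leave out the subclone that gives no light. These practices mislead when cells differ in VSV-G entry itself, because a usable line can then fail the control and a small denominator can inflate its score. Here the fusion records show equal entry. The variation arises afterwards, in steps shared by both particles, and that is what the ratio is meant to cancel.

1. Seed equal cell numbers from the banked stocks, using the recorded culture conditions. This keeps the fusion measurements applicable to your plate.
2. Add each preparation to triplicate wells, keeping its lot and volume constant across subclones. Stock potency then affects all subclones alike.
3. Include dose-matched envelope-free particles for every subclone. These wells define its background and detection threshold.
4. Read all wells at the same time after exposure, and use a tenfold dilution to confirm that signal scales with dose. Saturation would compress real differences.
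5. Exclude the tenth subclone from the ranking, and record it as unable to report. Particles reach its cytosol without producing luciferase, so a blank targeting well would tell you nothing about entry.
6. For each remaining subclone, calculate R = (targeting signal − background)/(VSV-G signal − background). Support for the core appears above and below the line and cancels, while VSV-G entry contributes only a constant.
7. If the targeting signal is undetected, substitute the detection threshold and report R as an upper bound. The assay cannot establish zero entry.
8. Repeat on separate days and rank by mean log10(R), showing the spread. Small differences may be no more than day-to-day noise.

The resulting order describes relative entry through the targeting envelope among the nine subclones that express the reporter.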